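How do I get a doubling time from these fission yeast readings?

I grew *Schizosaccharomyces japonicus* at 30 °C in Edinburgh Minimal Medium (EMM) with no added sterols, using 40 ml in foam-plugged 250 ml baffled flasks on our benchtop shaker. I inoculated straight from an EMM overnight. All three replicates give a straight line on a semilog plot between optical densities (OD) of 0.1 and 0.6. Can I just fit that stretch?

Most people would begin by fitting ln(OD) against time over the straight stretch, and that is right here. Subtract the medium blank, fit each flask separately to get its slope μ, and calculate doubling time as ln(2)/μ. Report the mean and spread of the three values, along with the medium and temperature.

Extra care with this species in EMM becomes necessary when oxygen is excluded. It can grow that way without added sterols, but laboratories have had mixed results in EMM for unexplained reasons, and lipids carried over from air can sustain the first few divisions. Anyone working anaerobically should check EMM in their own chamber after an anaerobic preculture in it. Yeast extract with supplements, or buffered and supplemented yeast nitrogen base, would be the fallback.

Your cultures were shallow, shaken in room air and closed with foam, so they had a continuing oxygen supply. You need neither a different medium nor an extra passage. Use the readings you have.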